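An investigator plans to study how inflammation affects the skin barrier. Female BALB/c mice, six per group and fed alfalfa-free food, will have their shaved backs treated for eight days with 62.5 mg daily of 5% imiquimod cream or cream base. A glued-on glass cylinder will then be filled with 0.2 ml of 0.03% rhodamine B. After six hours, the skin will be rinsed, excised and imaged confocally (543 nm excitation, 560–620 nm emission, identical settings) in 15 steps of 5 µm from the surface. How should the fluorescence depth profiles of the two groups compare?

I'll check first whether the dye runs out or equilibrates. The cylinder holds 60 µg at about 0.6 mM. Assuming roughly 1 cm² and a permeability of 0.0001–0.001 cm/h, normal skin takes up about 0.3–3% in six hours. Even a tenfold leakier barrier leaves most in the donor, and intact stratum corneum should remain limiting, so the groups shouldn't converge.

Next I compare depths. The stack spans about 70 µm. Control epidermis is roughly 20 µm thick, while imiquimod can produce 60–100 µm including scale. Equal depths therefore sample different layers, which limits anatomical claims, but thick, defective epidermis should still admit and hold more dye.

Could the optics reverse that? Scattering and absorption by concentrated dye will dim deeper slices, perhaps severalfold, and self-quenching may flatten the surface peak. I'd expect this to compress the difference, with controls still dimmer below the surface because little dye gets there.

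I expect both profiles to peak near the surface and decline, with imiquimod skin showing a broader, deeper band and more total fluorescence, while control signal stays mainly in stratum corneum and follicles. I'd read that as greater dye entry, without treating the intensity ratio as a permeability ratio or deep signal as dermal.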